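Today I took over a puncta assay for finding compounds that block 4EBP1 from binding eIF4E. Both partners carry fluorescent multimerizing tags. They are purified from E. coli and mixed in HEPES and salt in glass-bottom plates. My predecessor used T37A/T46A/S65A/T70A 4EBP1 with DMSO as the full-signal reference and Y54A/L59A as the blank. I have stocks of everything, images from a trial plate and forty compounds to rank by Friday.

The standard choice for full binding is this four-alanine mutant, and its weakness shows up in living cells. There, a multivalent 4A reporter can gain further puncta when mTORC1 is inhibited, apparently because other sites are still being phosphorylated. Not every lab finds this, so for a cell assay I would check it against Torin1 and be ready to change the remaining serines and threonines to alanine.

But my proteins come from bacteria and sit in buffer. The wells contain no mTORC1, no other added kinase and no ATP. Nothing is phosphorylating those remaining sites, so there is no restraint for an inhibitor to lift. The existing reference is appropriate, and I'll keep it.

First, I'll titrate the two proteins together and choose concentrations that give clear puncta without saturating the readout. I'll follow one well over time to see when the signal settles, then use that incubation throughout.

Second, I'll put 4A plus eIF4E reference wells and Y54A/L59A plus eIF4E blanks on every plate. Wells with each protein alone will show whether a stock has aggregated.

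Third, I'll add a dilution series of each compound to the 4A mixture in triplicate, holding DMSO constant. Each compound also goes into the blank mixture and plain buffer to reveal clumping, precipitation or fluorescence of its own.

Fourth, I'll image everything with fixed settings and measure S, the fraction of fluorescence inside puncta. Percent inhibition is 100 × (reference S − sample S) / (reference S − blank S).

Fifth, I'll fit concentration-response curves and rank the compounds by their half-maximal concentrations.

Finally, I'll confirm the best ones in a binding assay without multimerizing tags, since disrupting the tags would also dissolve puncta. No new cloning is needed, and I can start the titration this afternoon.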